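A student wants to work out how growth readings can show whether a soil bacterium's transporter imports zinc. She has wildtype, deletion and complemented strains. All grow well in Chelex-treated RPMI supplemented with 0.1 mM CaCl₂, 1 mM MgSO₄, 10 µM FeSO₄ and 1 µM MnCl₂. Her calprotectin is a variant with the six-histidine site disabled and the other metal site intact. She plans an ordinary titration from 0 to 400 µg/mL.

The disabled six-histidine site is calprotectin's only tight manganese site. The remaining site binds zinc, and the design follows from that.

Suppose growth is roughly set by the scarcer resource, so that G = min(GZn, GMn), where each term is the growth that metal's supply permits. Deleting a zinc importer lowers only GZn. Native calprotectin lowers both terms, and if GMn falls below both strains' GZn, they grow equally poorly. That is when the main series needs about 25 µM manganese and no added zinc.

Here, the dose in µg/mL divided by 24 gives up to about 17 µM heterodimer, each able to hold one zinc ion but essentially no manganese. The medium already supports good growth, and GMn stays unchanged as the dose rises. Her ordinary titration is therefore right, with no extra manganese.

1. Mix four parts of her medium with one part variant in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂, covering the planned doses.

2. Give overnight cultures one hour at 1:20 in unsupplemented Chelex-treated RPMI, then transfer them 1:50 to the plate.

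3. Duplicate the series with 25 µM zinc, which exceeds the variant's capacity.

4. Review the growth curves. At about 10–12 hours, calculate R = OD with protein / OD without protein, using blank-corrected readings from the same strain and medium. State an IC50 only for a fit that converges.

5. Read a lower R in the deletion, restored by zinc and by complementation, as support for zinc uptake. Corroborate it in rich medium with roughly 10–25 µM TPEN.

Outcomes of calprotectin assays are not consistent between laboratories, so she should check the dose range and reading time in her own organism before running full replicates.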